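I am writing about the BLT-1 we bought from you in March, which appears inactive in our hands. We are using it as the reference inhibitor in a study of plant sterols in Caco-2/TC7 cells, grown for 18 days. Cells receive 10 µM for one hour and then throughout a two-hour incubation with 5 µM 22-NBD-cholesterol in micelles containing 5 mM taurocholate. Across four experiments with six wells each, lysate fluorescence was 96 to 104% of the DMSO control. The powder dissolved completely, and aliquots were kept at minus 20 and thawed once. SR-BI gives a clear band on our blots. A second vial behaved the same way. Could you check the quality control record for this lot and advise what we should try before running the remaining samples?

I can't access lot records, so please ask the supplier for the certificate of analysis, quoting both vials' lot numbers. However, the likeliest problem is the probe. 22-NBD-cholesterol is more water-soluble than cholesterol and seems to bypass SR-BI in micelle-fed Caco-2 cells, so expect a null result even with active BLT-1. More replicates won't help, and it doesn't rule out a role for SR-BI. Your dose and preincubation are ample.

The probe's behaviour varies between labs, so I would hold the remaining samples and check these in order:

- Compare your probe with 21-methylpyrenyl-cholesterol (5 µM, excitation/emission 330/400 nm) or tritiated cholesterol, with and without BLT-1, in mixed micelles containing oleic acid and phospholipid. Use your usual two hours, or 30 to 60 minutes for the radiolabel. Wash with cold 2 mM taurocholate to remove surface label. Inhibition of only the new tracer implicates the probe.
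- If neither responds, test the compound on DiI-HDL uptake (10 µg protein/mL, two hours, serum-free) in cells with high SR-BI, using 1 and 10 µM BLT-1 and a 40-fold excess of unlabelled HDL as a control. Inhibition clears the vial. If only HDL competes, request a replacement.
- If the vial passes, micelles may be sequestering BLT-1, so repeat the DiI-HDL test with them present. SR-BI may also contribute little in your cultures, since a blot does not establish apical activity.

Partial inhibition is the most I would expect. Ezetimibe (50 to 100 µM) is a useful second reference, though these doses can lower NBD uptake too, possibly off-target. Deuterated cholesterol with mass spectrometry is another non-radioactive option. Confirm that your chosen tracer also responds to sitosterol before committing the samples.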